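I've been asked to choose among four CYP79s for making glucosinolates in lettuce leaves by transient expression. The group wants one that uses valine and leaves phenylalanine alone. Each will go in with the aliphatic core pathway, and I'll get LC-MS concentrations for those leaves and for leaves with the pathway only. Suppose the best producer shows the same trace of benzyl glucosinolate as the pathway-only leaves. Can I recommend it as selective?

A trace like that arises when the core pathway processes an oxime, which could come from my enzyme or from the leaf. The instrument only gives me the total. In Nicotiana benthamiana, the benzyl background disappears when CYP79D2 is added, so equal totals needn't have the same source. That isn't established for lettuce, but keeping my numbers unsubtracted costs nothing.

I'll include CYP79D2 as a second control, since it is active and doesn't use phenylalanine. Downstream strains and doses must match, and I need every product measured in both controls, with detection limits well under the trace. My sheet will name the aliphatic pathway and put all the values side by side.

With candidate mean M and pathway-only mean B, the enzyme's share lies between max(0, M − B) and M, ignoring sampling error and assuming it doesn't boost host production. A tie therefore leaves selectivity unresolved.

In that case I'll try microsomes with phenylalanine alone, running valine separately to confirm they're active. If the phenylalanine oxime forms, I'll move to the next candidate. If only valine gives an oxime, I'll recommend this one.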